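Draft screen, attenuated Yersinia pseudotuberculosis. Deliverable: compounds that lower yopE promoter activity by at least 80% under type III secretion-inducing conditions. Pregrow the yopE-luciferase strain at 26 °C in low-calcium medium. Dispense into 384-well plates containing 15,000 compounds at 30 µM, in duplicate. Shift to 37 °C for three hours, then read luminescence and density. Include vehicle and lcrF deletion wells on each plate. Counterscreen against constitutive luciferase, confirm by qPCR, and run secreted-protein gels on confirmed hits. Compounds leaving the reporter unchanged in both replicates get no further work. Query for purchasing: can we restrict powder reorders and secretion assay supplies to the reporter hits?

The purchasing restriction would be a mistake if it excluded compounds that meet the deliverable. That deliverable is reduced yopE promoter activity, which the reporter measures closely. A compound that blocked secretion without affecting transcription would fall outside it. In any case, blocking secretion in Yersinia tends to retain negative regulators such as LcrQ and lower yop expression, so many secretion inhibitors should appear among the hits.

Luciferase made before compound addition could mask inhibition, but pregrowth at 26 °C keeps LcrF-dependent expression low even in low calcium. Most of the signal should arise after the temperature shift, with compound already present. The lcrF deletion wells will show the baseline on each plate, and an 80% reduction is unlikely to look unchanged in both replicates if the assay window is reasonable.

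The controls can differ in growth as well as expression, because active secretion at 37 °C in low calcium restricts growth, whereas the lcrF deletion escapes that restriction. True inhibitors may likewise grow somewhat better than vehicle wells. Over three hours, that advantage is very unlikely to conceal a fivefold fall in expression, and density is being recorded. Toxic compounds, luciferase inhibitors and light absorbers would mainly create false hits, which the density reading, constitutive counterscreen and qPCR are suited to remove.

None of these risks gives a good reason to pursue compounds that leave the reporter unchanged. Purchasing can, with good confidence, restrict powder reorders and secretion assay supplies to the reporter hits, and the screen can proceed as drafted.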